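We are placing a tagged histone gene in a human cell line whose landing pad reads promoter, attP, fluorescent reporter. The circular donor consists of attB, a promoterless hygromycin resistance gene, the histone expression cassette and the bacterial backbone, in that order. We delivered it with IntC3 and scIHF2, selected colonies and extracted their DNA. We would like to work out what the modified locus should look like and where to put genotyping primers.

The usual approach is to open the donor at attB and join it to attP, which can mislead when the plasmid also carries attL. IntC3 then tends to insert the whole plasmid through attL, and attB junction assays miss those clones. This donor's only att site is attB, so there is no competing site and the usual map is right.

1. Write each site as two arms around the core, O. The pad's attP is POP′, and the donor's attB is BOB′.

2. Exchange arms at the core. POP′ × BOB′ gives POB′, which is attR, at the upstream junction, and BOP′, which is attL, at the downstream junction. Here attL is simply a product of insertion.

3. Read around the donor from attB. A single crossover between a circle and a chromosome brings in the entire circle, so the locus becomes:

   genomic flank – pad promoter – attR – hygromycin resistance – histone cassette – backbone – attL – reporter – genomic flank.

4. Deduce the phenotype. The pad promoter now drives the resistance gene and has been separated from the reporter. Targeted cells should survive hygromycin and lose the pad's fluorescence. Those traits identify candidates, although insertion elsewhere and reporter silencing can imitate them.

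5. Place primers across the new joins. Pair a forward primer in the pad promoter with a reverse primer early in the resistance gene. Pair a forward primer at the backbone's far end with a reverse primer in the reporter. Calculate both sizes from the map, and use parental DNA as a negative control.

6. Subclone colonies that give both bands, sequence both junctions, and confirm the internal order by PCR. Check copy number by Southern blot, using a fragment that extends from the insert into the genomic flank.

Go ahead and order the standard attP × attB junction primers.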